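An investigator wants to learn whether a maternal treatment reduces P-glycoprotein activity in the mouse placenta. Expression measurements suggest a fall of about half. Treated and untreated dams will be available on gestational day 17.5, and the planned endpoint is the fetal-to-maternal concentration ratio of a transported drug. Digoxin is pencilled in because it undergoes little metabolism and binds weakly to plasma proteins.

The barrier in this case has two syncytial layers, with gap junctions bridging the very membrane that holds P-gp.

**Question 1. What does this arrangement mean for the choice of drug?**

The investigator should replace digoxin with paclitaxel. A slender molecule with low membrane permeability can apparently cross through the junctions and escape efflux, even if it is a sensitive probe in brain or cell culture. A suitable substrate has high passive permeability and a minimal projection diameter above about 1.4 nm. Paclitaxel qualifies and digoxin does not, although their molecular weights are similar. This rule is tentative because the route has not been confirmed by blocking the junctions, so any candidate should be checked in animals lacking P-gp activity.

**Question 2. How large a change would half the normal activity produce?**

Apply R/[1 + a(R − 1)], in which a is 0.5 and R is the factor by which knockout raises the steady-state plasma ratio. For digoxin, R is below about 1.5, so the increase is at most a fifth and is easily lost among litter differences. For paclitaxel at this age, R is roughly seven, giving about 1.75-fold.

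**Question 3. How should the measurement be made and interpreted?**

Give paclitaxel by subcutaneous infusion, initially 3 µg/h over 48 hours, and demonstrate that levels are steady. Sample fetal and maternal plasma at matched gestational age, using an assay that quantifies 0.2 ng/mL. Paclitaxel binds differently in the two plasmas, so perform equilibrium dialysis for each group and multiply the total ratio by the fetal free fraction divided by the maternal free fraction. Fractions of 0.20 and 0.07, for example, would give a multiplier near three.

A higher corrected ratio in treated dams suggests reduced efflux. Because other transporters may also limit fetal exposure, assigning it to P-gp calls for knockout or inhibitor controls and measurement of labyrinth MDR1A and MDR1B.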